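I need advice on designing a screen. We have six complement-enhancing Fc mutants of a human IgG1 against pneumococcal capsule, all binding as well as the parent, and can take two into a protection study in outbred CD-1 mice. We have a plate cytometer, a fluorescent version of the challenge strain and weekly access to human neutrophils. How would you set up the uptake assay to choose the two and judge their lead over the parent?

Start from the fact that your candidates come from one species and must work with the defenses of another. An engineered gain in recruiting a host system is measured against what the original already manages, and that starting level can differ between hosts.

Here that makes the complement source the key choice. Human serum is the natural companion for human cells, but it can leave the parent looking nearly useless even though it protects mice. Greater activity in mouse serum is the likely explanation, on evidence limited to one antibody family. You would then expect a much bigger difference than the animals deliver.

Build the screen around 2.5% CD-1 serum, with 2.5% IgG/IgM-depleted human serum in parallel. Human neutrophils take up bacteria at that mouse serum concentration, so increase it only if a positive control is barely above background.

Dilute the parent and mutants twofold from 8 µg/mL. Opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes and fix. Each serum needs no-antibody and irrelevant-IgG1 wells, plus every candidate in heat-inactivated serum (56°C, 30 minutes). Keep raw fluorescence, since normalizing to the parent would hide its change between sera. Take your two from the mouse curves, preferring those that also work in human serum.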